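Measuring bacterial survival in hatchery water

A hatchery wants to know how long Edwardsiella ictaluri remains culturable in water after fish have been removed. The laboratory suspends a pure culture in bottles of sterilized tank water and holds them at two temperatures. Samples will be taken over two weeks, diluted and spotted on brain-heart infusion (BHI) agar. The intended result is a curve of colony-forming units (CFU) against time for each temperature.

A survival curve is meaningful only if the survivors grow when plated. Although E. ictaluri thrives in BHI broth, it may produce patches on the corresponding agar and fail where cells are sparse. Peroxide generated by autoclaving or light is the suspected cause, since dense populations can remove it together. A failure on the plate could thus be recorded as death in the water. Catalase restores discrete colonies and belongs in the plates for every time point.

1. Autoclave the agar and let it reach 45–50 °C, which spares the enzyme.
2. Add fresh, filter-sterilized bovine liver catalase to 100 U/mL. Divide 100,000 by the activity in U/mg to obtain milligrams per litre. At 4,000 U/mg, this is 25 mg.
3. Stir gently, pour without delay, and keep the plates chilled and away from light.
4. Before sampling begins, spot one dilution series with and without catalase. Each step should yield about a tenth as many colonies. If patches end abruptly despite supplementation, test the enzyme for bubbling in hydrogen peroxide and make new plates.
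5. Spot tenfold dilutions from at least three bottles per temperature on a common batch of agar.
6. Incubate at 30 °C, inspect after one night and at 48 hours, and adopt a reading time at which numbers have stopped rising.
7. Count distinct colonies only, and calculate CFU/mL as mean colonies per spot × dilution factor ÷ spot volume in mL.

Unsterilized water may require a selective medium. That medium should also contain catalase, and its recovery should be measured against nonselective catalase agar. Two unsupplemented media can agree simply because both miss the same cells.

Support for this practice is limited to an observation in one strain. The size of the undercount and the best dose are unknown. If the paired plates give equal numbers of well-separated colonies, the supplement can be omitted, though it is sensible to repeat that check with aged water samples.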